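How much should agreement reassure me? Two stains for DNA damage, 53BP1 and γH2AX, can both clear in certain mutant cells whose DNA is still broken, possibly because the signalling pathway that they share is impaired.

Likewise, a protein export reporter freed from its tether by biotin can lag in long-starved cells when other assays show normal transport, possibly through slow release. Other cargoes tethered that way would inherit the doubt. Neither confirmation is independent.

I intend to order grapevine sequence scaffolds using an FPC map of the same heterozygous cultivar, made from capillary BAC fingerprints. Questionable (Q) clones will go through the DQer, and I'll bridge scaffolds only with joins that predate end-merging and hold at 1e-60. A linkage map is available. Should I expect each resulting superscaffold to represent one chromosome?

My filters have a common dependence, so they can admit the same mistake. Band sharing is to them what the pathway is to the stains, or the tether to the cargoes. Chimeras with strong sharing can date from the initial build and mostly survive rebuilding. I expect mainly sound bridges, but some may fuse chromosomes.

DQing leaves Q-rich contigs behind, and I shouldn't dismiss them. I'll rank bridging contigs by Q fraction and begin with those near 20% or higher, testing mapped single-copy markers on several clones from each side. Two or more clones on each of two chromosomes will cancel a bridge. Since the ranking has a mixed record elsewhere, I'll test random low-Q bridges too, and extend the testing if they fail as often.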